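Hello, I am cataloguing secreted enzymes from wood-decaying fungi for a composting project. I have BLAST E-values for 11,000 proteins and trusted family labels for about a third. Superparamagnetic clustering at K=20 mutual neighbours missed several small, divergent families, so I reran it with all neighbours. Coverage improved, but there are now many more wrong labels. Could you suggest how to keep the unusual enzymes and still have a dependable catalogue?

The natural first move is to filter out the weakest new members. That could cost you the enzymes you want while leaving most errors behind. A larger K also rewires existing clusters, and their members can account for most of the damage while newcomers are largely placed correctly.

This breakdown has not been widely checked, so measure yours. Separate proteins clustered in both runs from those gained and lost. The net rise equals the change in errors among shared proteins, plus errors among gains, minus former errors among losses.

Then rebuild gradually. Scan temperature at K=2 and collect clusters that melt without dividing into two or more groups of at least three. Make those assignments permanent. Represent each cluster by the member with the smallest total distance to its companions, and run these with all unassigned proteins at K=6. Repeat at 20, 64 and all neighbours.

Expect a modest coverage gain of several percent. Compare each round with a fixed-K run, remembering that early mistakes are permanent too, and stop when additions become unreliable.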